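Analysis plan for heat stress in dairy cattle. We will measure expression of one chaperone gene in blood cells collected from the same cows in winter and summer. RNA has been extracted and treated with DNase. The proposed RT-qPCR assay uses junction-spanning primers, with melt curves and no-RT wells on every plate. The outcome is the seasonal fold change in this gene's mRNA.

Before quantifying, we will search the available cattle assemblies with the spliced mRNA for retrocopies, which are intronless, reinserted versions of the message. A transcribed copy can retain both primer sites, pass our planned controls and inflate apparent expression. If any are found, we will align them with the parent and move the primers' 3' ends onto distinguishing bases. We will then sequence several cloned products from each season and match them to genomic loci. Fold changes will be attributed to the chaperone gene only once the products prove to be parental.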